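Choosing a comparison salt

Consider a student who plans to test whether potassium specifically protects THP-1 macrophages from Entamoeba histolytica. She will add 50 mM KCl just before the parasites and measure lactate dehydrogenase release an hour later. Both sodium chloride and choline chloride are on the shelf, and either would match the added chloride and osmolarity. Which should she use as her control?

Most people would pick one and match it at 50 mM. However, either salt can block most amoebic killing at that dose, making potassium look nonspecific. Use both, testing them and KCl at 12.5 and 50 mM against no addition.

If a control protects, titrate every salt from a few millimolar to 50 mM. Include potassium sulfate at half the KCl molarity, and compare half-inhibitory concentrations by cation concentration. Choline may not separate cleanly from KCl in macrophages. Claim selectivity only if both potassium salts agree and the controls need clearly higher doses.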